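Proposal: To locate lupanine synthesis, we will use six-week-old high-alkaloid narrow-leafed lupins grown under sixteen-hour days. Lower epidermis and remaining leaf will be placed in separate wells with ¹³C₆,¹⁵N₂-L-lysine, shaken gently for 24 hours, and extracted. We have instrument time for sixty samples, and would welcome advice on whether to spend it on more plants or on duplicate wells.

Review: Before allocating samples, consider the assumption that dissected tissues carry on for a day as they would in the leaf. Where separation affects one tissue more than another, every replicate inherits the same bias, and adding more only makes the wrong answer look secure.

Here the bias runs against the epidermis. Although it is a major producer, its alkaloids almost vanish within six hours in medium, so you could confidently report it inactive. The cause is unknown, and sampling the medium may not recover what is missing.

I would spend the sixty samples on whole leaves, fed 5 mM labeled lysine through the petiole and peeled only when harvested. Four leaves at each of 0, 6, 10, 18 and 24 hours, split into peel and remainder and frozen at once, use forty. Controls given unlabeled lysine can take the other twenty. Protect the early harvests, since the product spreads. In each fraction, measure labeled lupanine, percent labeling and labeled lysine, the last to reveal uneven supply. Please also budget for mass spectrometry imaging at 6 and 10 hours, because feeding alone cannot exclude rapid import.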